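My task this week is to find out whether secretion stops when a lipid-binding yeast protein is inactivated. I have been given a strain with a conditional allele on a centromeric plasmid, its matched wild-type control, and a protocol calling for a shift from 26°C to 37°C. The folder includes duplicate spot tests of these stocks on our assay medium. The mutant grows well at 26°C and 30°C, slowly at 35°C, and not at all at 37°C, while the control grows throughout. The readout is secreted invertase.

The first thing to settle is whether 37°C really is restrictive. With a lipid-binding protein, the hottest condition is not automatically the most severe. Heat can raise PI(4,5)P2, which may be why certain pocket mutants fail at 35°C and recover at 37°C. That matters when screening new alleles, when only the endpoints have been tested, or when a mutation has moved into a different construct.

Here the folder answers the question. These very stocks have been through the whole series on this medium, and the mutant declines steadily to its worst growth at 37°C. I am changing neither the plasmid nor the background. One restrictive temperature is enough, and I will follow the protocol.

1. I will grow both strains to early log phase at 26°C, keeping selection for the plasmid.

2. I will split each culture, leaving half at 26°C and moving half into a shaking water bath checked at 37°C.

3. After the protocol's preincubation, I will take a starting sample and transfer the cells into low-glucose medium, already at the matching temperature, to induce invertase.

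4. At the end of induction, I will collect equal amounts of cells into ice-cold stop buffer and wash them.

5. I will measure external activity with intact cells and total activity with lysed cells, subtract the starting values, and divide external by total to get the fraction secreted.

6. I will run three independent cultures per strain and compare mutant with wild type at each temperature.

If the secreted fraction falls specifically in the warmed mutant while invertase is still being made, that supports a role for the protein in secretion. I will report the result for 37°C and attach the existing growth profile.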